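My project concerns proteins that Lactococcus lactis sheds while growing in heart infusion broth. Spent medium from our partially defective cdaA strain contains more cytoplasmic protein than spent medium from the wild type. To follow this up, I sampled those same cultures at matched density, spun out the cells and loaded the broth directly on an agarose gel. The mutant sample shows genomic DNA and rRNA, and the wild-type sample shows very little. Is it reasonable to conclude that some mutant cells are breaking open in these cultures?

Yes, that is the natural reading, and you can continue in heart infusion.

A change of broth is called for when the question is how well washed, low-c-di-AMP cells withstand pure water. Prior growth in heart infusion, glucose-M17 or added salt can conceal their fragility in that test, so its final cultures belong in unsalted glucose-yeast extract. Your samples never meet water. You are asking what happens during growth in one particular broth, and you have sampled that broth directly. Heart infusion also suits the readout, whereas glucose-M17 supernatants produce fluorescent smears.

To finish the work, grow independent cultures of both strains and sample them at the density you use for protein collection. Clear the samples by centrifugation and load equal volumes, with uninoculated broth as a background control. Use part of each supernatant for the protein analysis so that the two observations are paired.

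If nucleic acids and cytoplasmic proteins consistently appear together, report increased lysis during growth in heart infusion. The gel cannot tell you what fraction of cells broke, and you should allow for lysis before describing any protein as secreted.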